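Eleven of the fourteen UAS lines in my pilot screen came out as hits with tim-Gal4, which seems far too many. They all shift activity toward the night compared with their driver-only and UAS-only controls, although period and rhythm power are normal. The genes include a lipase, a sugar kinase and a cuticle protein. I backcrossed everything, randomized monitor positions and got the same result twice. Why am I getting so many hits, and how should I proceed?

Most likely you're seeing one effect shared by the crosses. With tim-Gal4, expressing even an unrelated protein can shift day/night activity while period and power stay normal, possibly through expression burden. Neither parental control makes a Gal4-driven protein, so neither reveals this. Next I'd suspect a shared insertion site, where Gal4 can activate a neighboring gene, and then mini-white dosage, since two copies change eye pigment and can alter light responses. Backcrossing and repeating fix none of these.

1. Cross tim-Gal4 to two unrelated lines, such as UAS-lacZ and UAS-luciferase, in the same vector, landing site and background, or to a control hairpin if yours are RNAi lines. Run these beside three hits, the three negatives and all parental controls, with about 32 males each and the same cross direction.
2. Meanwhile, check whether hits and negatives sort by library, insertion site or eye color.
3. Compare each fly's (day − night)/(day + night) across genotypes by ANOVA with Tukey's test. Retain only lines that differ consistently from both neutral controls and their parents. The rest show no evidence of a specific effect. Compare absolute day and night counts too, since daytime sluggishness also inflates the night fraction.
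4. If the neutral controls don't shift, test the hits with Clk856-Gal4 and repo-Gal4 to separate clock neurons from glia, and use tub-Gal80ts to exclude developmental effects.

Confirm survivors with an independent construct and, for enzymes, a catalytic mutant at comparable protein levels. If nearly everything still scores, rescreen with Clk856-Gal4, including the neutral controls in every run, since a narrower driver may not escape the problem.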